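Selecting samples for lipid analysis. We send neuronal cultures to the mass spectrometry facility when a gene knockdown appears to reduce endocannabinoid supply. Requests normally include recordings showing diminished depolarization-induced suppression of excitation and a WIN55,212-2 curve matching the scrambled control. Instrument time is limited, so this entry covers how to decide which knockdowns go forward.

Selecting on WIN alone could waste instrument time on receptor defects.

1. Hold the request, because this efficacious agonist can keep its normal EC50 and maximum despite severely impaired CB1.
2. Record knockdown and control curves for 2-AG (0.1–10 µM), which sidesteps synthesis.
3. Add THC curves (0.01–1 µM, 0.1 Hz stimulation), because partial agonists need most receptors working.
4. Submit knockdowns that respond normally to all three. Weak 2-AG and THC responses implicate CB1 signaling instead.
5. Recheck each assignment in another plating, since experience across labs is inconsistent.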